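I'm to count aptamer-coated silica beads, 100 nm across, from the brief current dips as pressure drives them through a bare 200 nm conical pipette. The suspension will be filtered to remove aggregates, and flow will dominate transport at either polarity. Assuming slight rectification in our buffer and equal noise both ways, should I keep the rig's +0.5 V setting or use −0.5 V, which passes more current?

Clogging comes to mind first, but filtration deals with the clumps that would cause it.

I'm choosing a polarity by current size, and that can mislead when one event drives the signal both up and down. In an aptamer-lined tip, binding changes the lining's charge density and probably its permeability. Those effects tend to cancel on the high-current branch, so such sensors are read on the low one.

For that to happen, though, the wall needs a layer that changes thickness, and my wall is bare. The aptamers merely ride on solid beads, which make dips by displacing electrolyte. With no switching lining, I have no reason to favour the weaker branch. Blocking a similar fraction of a larger current gives a larger dip against the same noise, so I'll use −0.5 V and count as usual.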